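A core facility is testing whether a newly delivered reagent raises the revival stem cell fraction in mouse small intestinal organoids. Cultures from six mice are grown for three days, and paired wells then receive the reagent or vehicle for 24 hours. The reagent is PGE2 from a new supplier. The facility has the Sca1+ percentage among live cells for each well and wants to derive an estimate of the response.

For each mouse, vehicle gives V = baseline + error, and treatment gives T = baseline + induction + error.

Testing an enhancer would add an interaction term, which can vanish with Day 3 dosing because the spontaneous YAP activity of the first 72 hours is fading. Here the reagent is PGE2 itself, which induces Sca1 at either age, so the schedule is suitable.

Subtraction cancels the shared baseline, leaving d = T − V as the estimate of induction. Average the six differences. With their standard deviation s, the usual 95% interval is the mean ± 2.57 × s/√6.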